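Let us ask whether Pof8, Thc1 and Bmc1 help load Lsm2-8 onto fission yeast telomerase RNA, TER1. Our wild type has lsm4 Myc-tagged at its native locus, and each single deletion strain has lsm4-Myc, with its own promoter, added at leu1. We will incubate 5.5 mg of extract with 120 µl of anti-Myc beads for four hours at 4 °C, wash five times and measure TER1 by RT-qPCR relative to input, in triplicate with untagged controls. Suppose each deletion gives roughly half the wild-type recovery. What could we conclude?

We must first ask whether the beads can capture the same share of Lsm2-8 in every strain. In our wild type, all Lsm4 carries Myc. In the deletion strains, the tagged gene is an extra copy, and the native gene still makes untagged protein. If the two are expressed and assembled about equally, only about half of the rings will carry the tag, because each ring contains one Lsm4.

We would then recover about half as much TER1 even with entirely normal loading, which is just the effect we have supposed. Normalising to input corrects for TER1 abundance, and untagged controls measure background, but neither accounts for RNA held by untagged rings. Even equal Myc signals on a blot would not settle the matter.

We need matched strains, ideally with lsm4 tagged at its native locus in every deletion, and should check bait recovery in each. Until then, we cannot conclude that Pof8, Thc1 or Bmc1 helps load Lsm2-8, because strain construction alone could explain the whole decrease.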